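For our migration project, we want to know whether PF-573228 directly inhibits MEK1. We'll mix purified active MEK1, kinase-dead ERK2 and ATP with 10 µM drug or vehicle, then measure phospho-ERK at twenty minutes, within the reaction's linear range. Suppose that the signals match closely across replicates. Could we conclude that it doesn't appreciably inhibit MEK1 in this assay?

Most people would ask whether a finished reaction was hiding inhibition, but sampling in the linear range settles that.

You are also interpreting a pathway output at a single time, which is risky wherever other components can offset or reverse a drug's effect. In Caco-2 cells, this drug can raise phospho-ERK at one and 24 hours while FAK phosphorylation and migration decrease. Results vary among labs, so cell work calls for checking both times in your own line.

However, whether that rise comes from feedback or another drug target, concealing inhibition that way takes cellular machinery absent from your tube. You have one active enzyme and its substrate. Report the drug-to-vehicle ratio with its confidence interval, and conclude that there is no appreciable inhibition at the drug and ATP concentrations tested.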